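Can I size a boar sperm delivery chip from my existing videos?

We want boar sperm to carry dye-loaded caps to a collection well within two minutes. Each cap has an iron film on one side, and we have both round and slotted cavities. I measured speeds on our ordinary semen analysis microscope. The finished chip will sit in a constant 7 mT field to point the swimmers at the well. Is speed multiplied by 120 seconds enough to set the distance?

Your videos were taken with no magnetic torque on the caps, whereas on the chip the field will help hold each head in line. A flagellum responds to how its head is held, so steering can change speed as well as direction.

For capped bull sperm, a static 5–10 mT field can raise speed about 1.6-fold at an unchanged beat frequency. Restraining yaw, the head's side-to-side rotation, probably alters the waveform. The evidence is narrow and the mechanism is inferred, so you need to measure the factor for boar before fixing the layout.

1. Record both cavity designs at zero field and at 7 mT, using the chip's medium, temperature and channel dimensions. Take three-second clips at around 500 frames per second.
2. Smooth each track over roughly 0.1 seconds and calculate average path speed, v.
3. Find beat frequency, f, from the tail's curvature over time. If the tail is hard to see, subtract a moving average from the cap's orientation angle and locate the spectral peak. This also gives you yaw amplitude.
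4. Examine f and distance per beat, v/f, separately. If boar cells behave like bull cells, a slot that locks the head will mainly raise f, while the field will recover much of the v/f lost to cap drag.
5. Follow one swimmer while switching the field on and off, looking for a reversible speed change. Watch empty caps too, since drift could mean that magnetic pulling is contributing.
6. Multiply the field-on rate of progress toward the well by 120 seconds to get the maximum distance. Path speed will overstate the reach of a helical swimmer.

A simulation with a prescribed beat cannot replace these recordings. It predicts only a few percent of gain from suppressing yaw because it leaves out the tail's response.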